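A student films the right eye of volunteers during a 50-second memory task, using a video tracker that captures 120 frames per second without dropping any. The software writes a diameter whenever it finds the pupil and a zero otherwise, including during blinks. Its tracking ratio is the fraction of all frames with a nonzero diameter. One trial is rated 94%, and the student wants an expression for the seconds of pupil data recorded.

A trial lasting T seconds at sampling rate f contains fT frames. If n frames hold a diameter, measured time is n/f. Here the ratio is R = n/(fT), so measured time equals RT.

If software also credited b blink frames, as SMI's ratio does, RT would become (n + b)/f. The excess, b/f, grows large when long dropouts are labeled as blinks. This tracker gives blinks zeros and no credit, so that term vanishes. Ordinary multiplication is therefore correct, and the trial contains 0.94 × 50 = 47 measured seconds.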